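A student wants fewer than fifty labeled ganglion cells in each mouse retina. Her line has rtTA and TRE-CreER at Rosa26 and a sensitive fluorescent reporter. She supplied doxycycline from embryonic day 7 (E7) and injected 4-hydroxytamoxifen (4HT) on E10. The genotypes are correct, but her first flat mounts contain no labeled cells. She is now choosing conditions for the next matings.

**1. Why is the usual response, raising 4HT, unlikely to work?**

By E7, the unused Tet promoter may have lost inducibility, probably through epigenetic silencing, leaving no CreER to activate.

**2. What should she change?**

She should start doxycycline at E2–E4, counting from the plug, and try 1 mg/mL in water through E11. She can then titrate the E10 injection.

**3. How can she check this explanation?**

Because the evidence is limited, she should compare E3 and E7 starts at one 4HT dose, with doxycycline-only litters to reveal background.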